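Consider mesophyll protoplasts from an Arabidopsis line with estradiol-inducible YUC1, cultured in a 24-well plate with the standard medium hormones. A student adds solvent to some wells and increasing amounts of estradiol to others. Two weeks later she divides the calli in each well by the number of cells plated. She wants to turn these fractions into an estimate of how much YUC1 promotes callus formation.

Expression in her line is b + L + I(d), where b is native expression, L is leakage, and I(d) is the amount induced by dose d. Let f convert expression into callus efficiency. Assuming that estradiol has no other effect:

Induced/vehicle = f(b + L + I(d))/f(b + L).

Her question, however, concerns the gain over native expression:

G(d) = f(b + L + I(d))/f(b).

Thus induced/vehicle equals G(d)/G(0), and any benefit of leakage is divided out. Because auxin responses rise and then fall, leakage near the optimum can push this ratio below one for a helpful gene.

Only wild type supplies f(b). She should therefore plate it in parallel, treat it identically, and estimate G as transgenic/wild type at every dose, including zero. Three isolations serve as blocks, with correction for multiple comparisons.

Since f can also change as cells approach division, she should induce separate wells at plating and just before divisions start, around day 4. RT-qPCR checks L, while an independent line checks that G(0) does not merely reflect the insertion site.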